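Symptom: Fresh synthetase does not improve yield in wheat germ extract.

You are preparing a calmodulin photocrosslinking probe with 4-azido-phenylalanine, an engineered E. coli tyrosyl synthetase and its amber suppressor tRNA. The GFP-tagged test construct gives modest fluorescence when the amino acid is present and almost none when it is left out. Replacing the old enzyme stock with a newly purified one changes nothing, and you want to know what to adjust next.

Possible cause: Neither stock may be contributing. In tobacco BY-2 lysate, this amino acid and tRNA yield reporter without added synthetase, apparently through host enzymes. Leaving out the amino acid silences either route, so it cannot tell them apart. The evidence is limited to fluorescence in BY-2, and wheat germ needs its own check.

Test: Prepare replicate reactions that omit only the synthetase. Run them beside complete reactions for each stock, analogue-free reactions, a template-free blank and a construct with no amber codon. Subtract the blank, then calculate (complete − synthetase-free)/amber-free reference.

Remedy: A reproducibly positive value shows that the stock adds yield, so you can move on to optimizing tRNA and analogue. A value near zero means that activity is unproven, and you should not assume the enzyme is saturating. Try another substrate it accepts, such as O-propargyl-tyrosine, with the same omissions. If the synthetase-free wells read at background, your original comparison was adequate for this extract under these conditions.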